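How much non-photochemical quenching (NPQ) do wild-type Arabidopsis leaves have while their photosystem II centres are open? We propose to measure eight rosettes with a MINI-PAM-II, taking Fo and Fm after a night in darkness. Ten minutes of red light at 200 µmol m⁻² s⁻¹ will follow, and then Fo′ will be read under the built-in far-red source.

Ordinarily we calculate (Fo/Fo′ − 1) × Fm/Fo, assuming a constant measuring beam, but far-red can brighten it. With brightening factor r and offset b, we record r × Fo′ + b, which understates NPQ. Toggling far-red on a blank gives b, and an inert standard's blank-subtracted on/off ratio gives r. The candidate correction is therefore (reading − b)/r, with Fo and Fm losing only their far-red-off blank.

Corrected NPQ remains about a third below closed-centre NPQ, perhaps through triplet quenching in closed centres, or alternatively through non-additive kinetics. We will therefore judge the correction by whether it removes the step on a second, dimmer standard.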